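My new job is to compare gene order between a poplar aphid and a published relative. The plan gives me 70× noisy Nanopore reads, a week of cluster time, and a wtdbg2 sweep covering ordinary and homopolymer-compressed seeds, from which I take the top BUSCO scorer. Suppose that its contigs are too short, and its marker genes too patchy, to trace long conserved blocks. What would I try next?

My reflex would be a wider sweep, but that repeats the same decision: make several attempts, keep one. If different approaches fail at different spots, there may be no single best attempt that contains all their successes. Ranking them tells me nothing about how much they share.

In my sweep, the two seed types probably detect different read overlaps. A block that stops at a contig end in the winner might continue in a lower-ranked run. I'd underestimate the length of conserved blocks and write off markers that I actually had.

Ordinary and compressed runs can recover different genes and have different breakpoints, so their merge can outdo both. Before assembling anything new, I'll take the best of each type, compare which BUSCO genes are complete, and align them. If they fill each other's gaps, I'll use quickmerge with the fuller one as query, `-ml 10000`, and `-l` at about the other's N50.

The gain is something I'll have to measure. I want better completeness as well as contiguity at equal polishing, with duplication and total size still reasonable. A false join would look like a rearrangement, so I'll confirm that reads span any new junction that changes gene order before using the merged draft.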